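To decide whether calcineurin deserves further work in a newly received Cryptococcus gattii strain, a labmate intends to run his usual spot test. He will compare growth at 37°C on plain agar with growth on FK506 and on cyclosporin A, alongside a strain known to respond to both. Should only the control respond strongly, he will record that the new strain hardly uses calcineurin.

The customary test takes two weak drug responses as proof of little need, but a C. gattii strain is known to tolerate both drugs while needing calcineurin for normal growth at 37°C. On agar, deletion impairs it more than FK506 does, and less evidently more than cyclosporin A. A responsive control cannot exclude this. Plates alone also give only part of the answer, since its mutants' edge over those of sensitive strains vanishes in liquid. Before dropping calcineurin, he should test two independent catalytic subunit deletions against the parent, on agar and in shaken cultures, at 24°C and 37°C.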